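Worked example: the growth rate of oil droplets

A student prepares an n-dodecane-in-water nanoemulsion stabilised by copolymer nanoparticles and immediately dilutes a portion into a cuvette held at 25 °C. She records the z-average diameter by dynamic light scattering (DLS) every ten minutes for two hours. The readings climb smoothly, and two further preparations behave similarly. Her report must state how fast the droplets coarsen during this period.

The choice of measurement depends on the age of the sample. When emulsions of this kind are stored for weeks, the size distribution can broaden or develop a second population while the z-average hardly moves. A storage assessment therefore needs a technique that separates droplets by size, such as analytical centrifugation.

These readings, however, cover the first two hours in a fresh, diluted sample. DLS follows Ostwald ripening adequately at this stage, so the standard analysis applies.

Halve each z-average to obtain the radius r, and plot r³ against elapsed time t. Fit the line r³ = r₀³ + kt, where r₀ is the starting radius. With radii in nanometres and times in seconds, the slope k is the initial ripening rate in nm³/s. Take care to halve before cubing, because using diameters inflates the rate eightfold.

The student should confirm that each plot is roughly straight, fit the three preparations separately, and quote the mean slope with its standard deviation. Labelled as the rate over the first two hours at 25 °C, this answers her question.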